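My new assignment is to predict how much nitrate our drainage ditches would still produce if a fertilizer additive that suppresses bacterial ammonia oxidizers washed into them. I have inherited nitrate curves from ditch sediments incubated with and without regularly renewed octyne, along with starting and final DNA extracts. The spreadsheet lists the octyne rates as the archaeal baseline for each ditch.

I must first test whether bacterial amoA increased in the octyne bottles. Growth there, together with nitrate production, would mean that the supposed baseline includes bacteria, which can remain quite active in sediment despite fresh inhibitor. I would then be exaggerating the archaeal production left after the additive arrives.

Wherever I find growth, I will fit gene counts and nitrate from both treatments together, letting the degree of inhibition vary by ditch. My prediction will start from the modeled archaeal rates. Meanwhile, I am relabeling that column "octyne-resistant, may include bacteria."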